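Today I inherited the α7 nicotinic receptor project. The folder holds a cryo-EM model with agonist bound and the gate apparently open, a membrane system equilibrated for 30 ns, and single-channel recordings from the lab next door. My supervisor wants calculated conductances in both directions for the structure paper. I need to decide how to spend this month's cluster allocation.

I should spend it first on about four 1 µs runs without voltage or backbone restraints, and only afterwards lock the protein for measuring current. Locking the deposited model is tempting because it keeps the gate open. But it also freezes the gaps between extracellular subunits, which may be the main way in. If they are pinched, I could lose most of the inward current and mistake that for rectification. Our 30 ns is far too short for them to widen.

I will release the backbone gradually, tether the agonist at around 0.25 kcal/mol/Å², and wait for domain RMSDs and opening radii to settle. Then I will commit to at least two typical frames with water-filled pores, before knowing how they conduct. Collapsed frames are out.

Each frame gets backbone restraints to itself at 5 kcal/mol/Å², as does the deposited control. I will run three 150 ns repeats at each of 0, ±100 and ±250 mV. This approach has had little testing and may overshoot outward, so I must compare each direction with the recordings.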